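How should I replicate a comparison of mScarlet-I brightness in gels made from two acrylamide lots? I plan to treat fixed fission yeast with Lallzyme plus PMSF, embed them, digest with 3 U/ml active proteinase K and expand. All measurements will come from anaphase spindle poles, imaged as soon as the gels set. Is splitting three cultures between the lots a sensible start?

Best answer: Variable tag abundance is the usual worry, but anaphase poles have a constant copy number.

More interestingly, you are blocking a side activity ahead of a minimal digestion, which can leave work undone if the two normally share it. Lallzyme's protease probably helps this little proteinase K loosen cells, so yours may well expand badly. People who need expanded images therefore leave it active, protecting the tag by avoiding early detergent and gelling with 0.05% glutathione.

To mislead you, though, that failure would have to precede the measurement, and your data are collected before proteinase K or swelling. Go ahead with three independent cultures, split each between the lots, and calculate one brightness ratio per culture.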